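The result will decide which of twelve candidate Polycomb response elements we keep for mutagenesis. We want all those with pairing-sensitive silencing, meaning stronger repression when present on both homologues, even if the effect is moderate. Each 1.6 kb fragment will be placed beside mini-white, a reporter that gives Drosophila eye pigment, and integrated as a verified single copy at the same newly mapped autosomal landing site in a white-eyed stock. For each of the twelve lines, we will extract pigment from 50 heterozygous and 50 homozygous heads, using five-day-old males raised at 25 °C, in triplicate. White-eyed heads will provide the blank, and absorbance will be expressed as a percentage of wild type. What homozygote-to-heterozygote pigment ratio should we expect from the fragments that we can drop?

Two copies of mini-white should make twice the transcript of one if they act independently, which suggests a ratio of two. Your verified single copies, shared site and matched males remove variation in copy number, position, age and sex, and an autosomal insertion avoids X-linked dosage compensation. Independence, though, is still an assumption.

Drosophila homologues pair in somatic cells, so in a homozygote each reporter sits beside its partner, along with whatever regulatory elements surround your new landing site. Pairing can boost expression through transvection, or the site may impose some pairing-sensitive repression of its own. Using one site throughout gives all twelve lines that influence without telling you its size. If an inert fragment gave a ratio of three, an element that cut homozygous output by a third would give exactly two, and you would discard one of the moderate silencers you want.

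The transcript must then become colour. White is part of a transporter for pigment precursors, and pigment levels off as other steps become limiting. A heterozygote at 60% of wild type has little prospect of doubling, so an inert fragment could give well under two and look like a silencer. Mini-white expression depends strongly on position, so you cannot yet tell where you sit on that curve.

Extraction and measurement worry me less. Proportional losses cancel in the ratio, as does scaling to wild type, while white-eyed heads remove background and triplicate pools of fifty average out individual variation. None of that supplies the missing baseline, however, and neither can the candidates themselves, since most could be active.

So I am confident that no fixed ratio, including two, is a safe cutoff here. Put a neutral 1.6 kb fragment in the same construct at the same site, and measure both genotypes alongside your candidates. Provided its homozygotes are below saturation, drop only fragments whose ratios match or exceed its ratio, with uncertainty narrow enough to exclude moderate silencing.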